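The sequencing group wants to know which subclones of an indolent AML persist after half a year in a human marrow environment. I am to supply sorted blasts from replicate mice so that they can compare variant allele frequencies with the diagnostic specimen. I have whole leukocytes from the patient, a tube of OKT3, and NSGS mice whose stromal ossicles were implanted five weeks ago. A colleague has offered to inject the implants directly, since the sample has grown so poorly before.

There will be no clones to compare unless the mice outlast the leukemia's slow start. Direct injection puts that at risk, because T cells treated only with OKT3 can expand after local delivery and cause graft-versus-host disease. It also promises little extra engraftment, since intravenous AML settles in ossicles about as well in unirradiated hosts.

I will therefore decline the offer. Each million leukocytes will get 1 µg OKT3 for 15–30 minutes, and each mouse will receive 0.4–1.0 million unwashed cells through the tail vein. Findings on this are few and inconsistent across laboratories, so I need my own evidence that it works. Alongside regular weighing, monthly bleeds will distinguish human CD3-positive cells from those bearing CD33, CD34 or CD14. T cells at 1% or above will prompt closer observation.

Near week 30, or sooner if welfare requires, I will process each ossicle and the mouse marrow separately, even if the blood is negative. Then I will sort blasts, confirm the patient's mutations, and send each replicate with the input sample.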